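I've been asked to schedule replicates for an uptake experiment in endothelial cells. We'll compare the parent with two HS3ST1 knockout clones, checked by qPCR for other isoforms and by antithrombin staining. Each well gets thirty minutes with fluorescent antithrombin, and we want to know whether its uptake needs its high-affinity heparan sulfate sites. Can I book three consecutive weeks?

One selective probe will certify a loss, which misleads when the claim covers forms that it cannot see. Some peptide β-sheets, for instance, lack the usual X-ray peak and get declared absent. Similarly, these knockouts can retain most of their 3-O-sulfate despite negative staining and undetectable transcripts, so unchanged uptake couldn't exclude that modification generally.

But my ligand is antithrombin, and my question concerns exactly the sites that the stain detects. Motifs that it ignores fall outside the claim. The usual validation is enough, so I'll book the three weeks, run all three lines together on independent cultures each week, and report whether uptake needs HS3ST1-dependent, antithrombin-binding sites.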